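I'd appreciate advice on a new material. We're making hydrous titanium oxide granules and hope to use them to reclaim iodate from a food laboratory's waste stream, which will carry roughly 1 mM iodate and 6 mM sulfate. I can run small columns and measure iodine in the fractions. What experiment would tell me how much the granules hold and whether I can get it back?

Most people would start with pure 10 mM iodate. On amorphous zirconium oxide, that overstates capacity for streams like yours and leaves a 10–20% residue they usually avoid. Titanium oxide may differ, so measure directly.

Saturate fresh granules with your stream, rinse, and try 0.1 M NaOH until release stops. Bound iodate is input minus effluent and rinse; recovery is released divided by bound. Try regenerating with a wash, 0.1 M HCl until inlet and outlet pH match, and another rinse. Run four cycles, considering the first separately, and judge the granules on those figures.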